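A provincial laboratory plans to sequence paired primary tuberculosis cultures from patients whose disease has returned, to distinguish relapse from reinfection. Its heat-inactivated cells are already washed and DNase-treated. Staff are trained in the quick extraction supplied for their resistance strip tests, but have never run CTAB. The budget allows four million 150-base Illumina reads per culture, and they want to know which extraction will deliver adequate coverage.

Library output depends on DNA mass multiplied by the fraction that enzymes can use. Tagmentation requires double strands, so one might set that fraction to zero for GenoLyse, the alkaline strip-test kit. In practice enough DNA survives or re-forms to give results comparable to CTAB, provided it is purified.

Therefore, lyse for ten minutes at 95°C, complete the kit procedure and clarify. Precipitate 190 µL with 19 µL of 3 M sodium acetate and 1 mL of cold ethanol. Wash, redissolve in 20 µL of water, and clean with equal-volume AMPure XP beads before Illumina DNA Prep.

Mass alone also leaves the usable fraction unknown, which is why a high yield from Xpert buffer can end in a failed library. Probe each reagent with a mycobacterial PCR near 600 bp, then confirm by sequencing.

Reads then set the depth ceiling: 4 million × 150 × 0.8 mapped ÷ 4.4 million bases is 109×. Plan on a median near 90×. Failure rates are unknown, so pilot individual cultures, including scanty ones.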